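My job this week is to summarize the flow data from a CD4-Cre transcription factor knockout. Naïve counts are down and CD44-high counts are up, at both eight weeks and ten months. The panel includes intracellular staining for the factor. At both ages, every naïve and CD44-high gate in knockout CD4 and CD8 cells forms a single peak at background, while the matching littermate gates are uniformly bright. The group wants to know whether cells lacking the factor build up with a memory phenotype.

I would suspect outgrowth of cells that escaped Cre if deletion had been checked only in thymus or naïve cells, because escapees can refill a depleted compartment and turn CD44-high. Here the CD44-high cells themselves lack the protein, in both lineages at both ages, so I can treat them as mutant.

I'll plot absolute subset counts per mouse, compare them with age-matched littermates, and report that factor-deficient memory-phenotype cells accumulate. Whether they arise through altered differentiation or homeostatic expansion is the next question for the group.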